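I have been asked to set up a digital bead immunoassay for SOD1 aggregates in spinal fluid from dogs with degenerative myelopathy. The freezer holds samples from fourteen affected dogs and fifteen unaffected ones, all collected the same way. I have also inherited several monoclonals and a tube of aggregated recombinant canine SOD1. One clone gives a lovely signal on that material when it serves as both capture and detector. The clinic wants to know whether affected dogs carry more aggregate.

Healthy SOD1 is a dimer, so it could bridge two copies of that clone and make unaffected dogs read high. Recombinant aggregates cannot reveal this. I need capture through an epitope available in every conformation, and a detector whose epitope appears only on unfolding. I will run both designs on at least ten dogs per group, then keep whichever separates them with controls near the blank, even if it is dimmer. The idea comes from plasma p53, so for SOD1 it remains a hypothesis, and unfolded monomers might register too.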